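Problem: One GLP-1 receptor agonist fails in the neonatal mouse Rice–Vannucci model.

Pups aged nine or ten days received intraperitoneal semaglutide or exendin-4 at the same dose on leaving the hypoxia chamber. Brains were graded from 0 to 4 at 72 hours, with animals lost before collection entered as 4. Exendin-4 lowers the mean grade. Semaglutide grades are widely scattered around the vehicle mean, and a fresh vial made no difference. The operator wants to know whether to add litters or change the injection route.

Probable cause: Semaglutide can produce rapid hypoglycaemia lasting a day or longer in injured pups, even at a dose where exendin-4 does not. The added injury and deaths may cancel all its protection. More litters will not remove this bias, and subcutaneous injection can lower glucose too.

Action: Work through these steps, giving priority to measuring glucose and retesting at a lower dose with support.

1. Read blood glucose before dosing and after 30 minutes, 2 hours and 24 hours for both drugs and vehicle. Use injured pups, since tolerance in healthy pups or adults may not carry over.
2. Tabulate deaths by arm. Show survivors' grades alongside the full analysis, since a few maximum scores can conceal a benefit. Survivors alone can flatter the drug.
3. If glucose falls, give oral glucose starting at 2 mg/g. Measure again to decide whether more is needed.
4. Titrate each drug independently. Cover about 0.1–0.5 µg/g for semaglutide, including 0.25 µg/g, and begin with single injections because it is long-acting. Require protection, normal glucose and no excess deaths.
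5. Before blaming penetration, assay brain cAMP 30 minutes after intraperitoneal injection. A rise over vehicle is indirect evidence of engagement.
6. Compare vehicle, the original dose and the reduced dose, each with and without glucose. Masking is supported if supplementation restores protection at the original dose, judged against supplemented vehicle controls.
7. Take temperatures after pups rejoin the dam, because drug-induced cooling could inflate the benefit.

Limits: This advice rests on sparse evidence from one strain treated immediately after injury. Hypoglycaemia is not proven to cause the failure, cooling has not been excluded, and nobody knows why the drugs differ. Use the doses as starting points. If glucose remains normal, examine exposure, timing and statistical power.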